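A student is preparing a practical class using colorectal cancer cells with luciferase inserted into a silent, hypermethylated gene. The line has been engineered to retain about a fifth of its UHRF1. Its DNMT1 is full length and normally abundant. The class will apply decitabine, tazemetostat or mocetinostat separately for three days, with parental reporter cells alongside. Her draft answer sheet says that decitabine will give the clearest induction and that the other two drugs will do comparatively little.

**Question 1. When would a prediction like hers be unsafe, and is this such a case?**

It would be unsafe in cells with scarce, truncated DNMT1. Their promoters can remain methylated while becoming so loosely repressed that an EZH2, EED or class I HDAC inhibitor alone induces roughly tenfold or more. The suspected reason is that DNMT1 also serves as a scaffold for histone-modifying repressors. Her cells have a normal supply of full-length DNMT1, so that cause is absent. Reducing UHRF1 is expected to sensitize them mainly to demethylating drugs, and her prediction stands.

**Question 2. What should the answer sheet give for each drug?**

Decitabine should lower promoter methylation and clearly raise luminescence, because it depletes DNMT1 as the cells replicate their DNA. Tazemetostat and mocetinostat should leave methylation in place and have only marginal to moderate effects on the signal. With DNMT1 intact, a densely methylated gene generally needs to lose methylation before these drugs can do much. She should avoid promising exact fold changes, since these depend on the locus and the evidence from UHRF1-reduced lines is narrow. The class's own plates will supply the numbers.

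**Question 3. How should the class run and read the assay?**

First, seed both lines sparsely enough that they keep dividing. Second, apply a dose series of each drug in replicate wells, including 1 µM tazemetostat, 300 nM mocetinostat and matched vehicle controls. Third, read luminescence at 72 hours and check viability, so that dying cells are not scored as unresponsive. Fourth, calculate fold induction as treated signal divided by vehicle signal within each line. Finally, rank the drugs at tolerated doses. If the students want to report demethylation as an observation, they should bisulfite-sequence the promoter in the usual way. The draft needs no correction.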